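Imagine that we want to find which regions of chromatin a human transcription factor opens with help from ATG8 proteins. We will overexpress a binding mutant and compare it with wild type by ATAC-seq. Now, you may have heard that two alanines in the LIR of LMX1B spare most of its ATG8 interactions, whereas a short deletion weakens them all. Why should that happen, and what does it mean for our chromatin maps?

We are surer of the effect than of its cause. With LMX1B overexpressed in human cells, the alanines reduce binding to LC3B and GABARAP-L2 and do little to the remaining four. The deletion cuts binding to all six. Most likely, residues just after the core make contacts that only the deletion removes. But the substituted core might retain some grip, or the deletion might change the protein's shape.

Nor can you predict the next protein. In its relative LMX1A, those same substitutions fail to weaken even LC3B binding.

Fortunately, we can choose a construct without knowing the mechanism. Call the aromatic residue zero. Put alanines at zero and plus three, and separately remove minus one through plus eight. Run repeated pull-downs of both, beside wild type, with all six paralogs and a tag-only control, correcting for input and bait. Skip this, and unchanged chromatin might just reflect binding we never removed.

So we sequence only with a mutant that is much weaker against every paralog wild type binds. We take the alanine version if it passes, and otherwise a passing deletion whose level, localization and DNA binding we have checked.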